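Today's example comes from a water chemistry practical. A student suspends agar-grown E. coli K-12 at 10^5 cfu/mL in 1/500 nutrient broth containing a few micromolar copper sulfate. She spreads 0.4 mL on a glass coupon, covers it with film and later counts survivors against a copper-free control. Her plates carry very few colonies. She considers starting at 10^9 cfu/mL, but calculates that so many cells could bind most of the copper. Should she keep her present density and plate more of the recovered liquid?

Yes, she should. Binding calculations can mislead when a wet film lies on metallic copper. There, E. coli's log reduction can stay roughly constant as density rises, possibly because the metal keeps supplying ions, although laboratories report mixed results and you would need to check. But her copper is a dissolved salt on glass. The dose is fixed, and nothing replaces what the cells bind, so her concern is sound. She should keep 10^5 cfu/mL, plate or filter more of the recovered liquid, and calculate log10(control count / treated count) as usual.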